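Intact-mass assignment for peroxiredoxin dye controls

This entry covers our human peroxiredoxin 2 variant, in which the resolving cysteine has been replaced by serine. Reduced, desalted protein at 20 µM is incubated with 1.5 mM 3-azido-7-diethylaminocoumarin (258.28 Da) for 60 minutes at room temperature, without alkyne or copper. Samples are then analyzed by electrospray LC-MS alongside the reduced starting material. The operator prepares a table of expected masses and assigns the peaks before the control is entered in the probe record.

1. List 0 Da without assuming it dominates, because millimolar azidocoumarin can modify the reactive thiol within this hour, unaided by click reagents.
2. List the sulfenamide at +230.27 Da (258.28 − 28.01), because attack by the thiol releases nitrogen.
3. Deconvolute below the parent and list −32.06 Da, because a sulfur-loss species can accompany the adduct.
4. Run vehicle-only and thiol-blocked controls, since thiol-dependent products should be missing from both.
5. Measure a time course before reporting the extent of reaction, because the limited evidence supports these assignments but does not predict their proportions.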